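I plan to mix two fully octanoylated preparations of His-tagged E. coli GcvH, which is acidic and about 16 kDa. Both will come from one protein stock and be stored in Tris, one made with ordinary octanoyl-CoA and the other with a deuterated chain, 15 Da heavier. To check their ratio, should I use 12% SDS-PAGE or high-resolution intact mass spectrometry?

A tiny difference on a small acidic protein makes one hesitate to dismiss a gel, since poor SDS binding loosens the link between mass and mobility. Indeed, octanoylated GcvH runs visibly below apo-GcvH on 12% SDS-PAGE, despite gaining only 126 Da.

Whatever causes that shift, though, it needs one form to carry the chain and the other to lack it. Both of yours carry the same group at the same site, differing only in isotopes, so they will run together.

Use mass spectrometry as usual. Desalt the mixture, deconvolute the spectrum, and compare the areas of the two peaks 15 Da apart.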